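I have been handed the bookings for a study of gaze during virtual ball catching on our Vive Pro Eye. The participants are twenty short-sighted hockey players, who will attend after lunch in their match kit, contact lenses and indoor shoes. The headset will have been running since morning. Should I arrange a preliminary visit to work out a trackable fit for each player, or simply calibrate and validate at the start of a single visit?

A whole sample needing vision correction makes me think about what must fit inside the headset. Extra hardware can shift soft parts over a sensor and make good participants look unusable. With this model, spectacle frames can push the rubber flaps across the illuminators, even with the view unobstructed, and that probably explains some calibration failures.

But something has to do the pushing, and these players will be in contacts, which never touch the flaps. Contact wearers track about as well as people who need no correction, and the headset will already be warm.

A preliminary visit would double the bookings for no particular gain. I'll book one visit each, fit the headset normally, and calibrate and validate as I would for anyone.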